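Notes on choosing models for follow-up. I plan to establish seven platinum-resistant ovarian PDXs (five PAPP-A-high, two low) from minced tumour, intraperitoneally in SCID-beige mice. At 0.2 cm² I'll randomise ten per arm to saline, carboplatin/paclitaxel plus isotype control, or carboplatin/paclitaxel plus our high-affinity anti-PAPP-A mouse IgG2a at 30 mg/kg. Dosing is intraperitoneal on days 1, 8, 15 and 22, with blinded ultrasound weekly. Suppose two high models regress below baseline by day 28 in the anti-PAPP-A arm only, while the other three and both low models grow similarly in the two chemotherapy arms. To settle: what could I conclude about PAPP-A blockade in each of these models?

The informative comparison is between the two chemotherapy arms, which differ only in antibody specificity. Randomisation, ten mice per arm and blinded imaging make consistent regression in one arm persuasive. Could the three unresponsive high models simply be underdosed? Weekly 30 mg/kg is roughly 0.6 mg per mouse, and a mouse IgG persists for days, so this high-affinity antibody should be in large excess over its target. The same regimen also works in two models, making inadequate dosing an unlikely explanation.

My conclusions apply to the combination, since separating restored platinum sensitivity from independent antibody activity would need an antibody-only arm in follow-up. In the two regressing models, adding PAPP-A blockade turns inadequate chemotherapy into a regimen that shrinks tumours. In the other three high models and both low models, it adds no detectable benefit by day 28. High PAPP-A is therefore insufficient to predict response, and two low models cannot establish that it is necessary. I will take both responders forward, with one unresponsive high model and one low model as comparators.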